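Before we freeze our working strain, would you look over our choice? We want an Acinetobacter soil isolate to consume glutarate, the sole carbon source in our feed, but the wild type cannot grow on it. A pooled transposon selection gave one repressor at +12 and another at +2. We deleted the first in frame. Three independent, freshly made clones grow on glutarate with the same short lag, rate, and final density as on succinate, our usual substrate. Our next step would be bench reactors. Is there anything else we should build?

Go ahead with the strain you have. A score of +12 would not have justified that on its own, since a mutant that barely grows can take over a pool whose other members are stalled. In such cases a second repressor may be holding back another part of the pathway, which is why a well-supported double deletion is worth making early when scores are the only evidence.

You have direct evidence, though. Your clean deletion grows as well on glutarate as on succinate, and agreement among fresh, independent clones makes a chance secondary mutation unlikely. Removing this one repressor evidently allows enough flow through every step. There is no shortfall for the +2 gene to explain, and deleting it would add work and possible side effects.

Confirm the deletion junction, and freeze stocks from an early passage. Run replicate bench reactors on the actual feed, following both biomass and residual glutarate so that you know the compound is being consumed at the rate you need. Use those measurements to set the feed rate.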